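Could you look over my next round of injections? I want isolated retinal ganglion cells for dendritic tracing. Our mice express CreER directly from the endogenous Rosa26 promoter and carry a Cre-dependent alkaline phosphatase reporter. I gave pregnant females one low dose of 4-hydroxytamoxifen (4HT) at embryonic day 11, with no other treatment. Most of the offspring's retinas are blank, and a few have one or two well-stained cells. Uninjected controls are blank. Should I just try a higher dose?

Yes, raise the dose. Blank retinas can have a different cause when CreER depends on a Tet-responsive promoter, which may lose inducibility unless doxycycline starts early in embryogenesis. Extra 4HT does not fix that. Your CreER comes directly from the Rosa26 promoter, so that concern does not apply.

Keep the injection at day 11 and test roughly twofold steps in 4HT, within the range that pregnancies tolerate. Use several litters per dose, retain uninjected controls, and choose the dose that gives the most retinas with separate, traceable arbors.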